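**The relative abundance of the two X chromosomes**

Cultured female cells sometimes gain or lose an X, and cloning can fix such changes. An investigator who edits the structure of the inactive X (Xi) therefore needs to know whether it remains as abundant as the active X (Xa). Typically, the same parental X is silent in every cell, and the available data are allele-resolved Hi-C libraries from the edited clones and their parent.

Count only pairs that join different chromosomes, excluding those between the two Xs. Assign each end by its own variants, then divide the Xi/Xa count ratio by the corresponding parental ratio of summed counts on balanced autosomes.

Treating all reads as coverage is misleading because pairs within a chromosome can inflate Xi abundance by a tenth or two. Structurally edited clones can show more inflation than their parent, so dividing by the parent does not reliably cancel it. Evidence across protocols is thin, so check against genomic DNA where possible.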